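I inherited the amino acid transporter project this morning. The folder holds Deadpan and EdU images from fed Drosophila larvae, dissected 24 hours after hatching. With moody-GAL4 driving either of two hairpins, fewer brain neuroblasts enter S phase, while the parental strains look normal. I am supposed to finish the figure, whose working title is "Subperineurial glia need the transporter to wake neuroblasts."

A knockdown acts wherever its driver is active, and in day-old brains moody-GAL4 reaches close to half of neuropil glia besides most subperineurial glia. Both hairpins share that ambiguity. I'll cross the driver to histone-RFP under identical rearing conditions, assign every Repo-positive nucleus in whole 24-hour hemispheres by position and shape, and only then score the red fraction of each subtype. My title will say "moody-GAL4-expressing cells," with each substantially labeled population listed. I can restore "subperineurial" if the defect survives sparing neuropil glia with GAL80.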